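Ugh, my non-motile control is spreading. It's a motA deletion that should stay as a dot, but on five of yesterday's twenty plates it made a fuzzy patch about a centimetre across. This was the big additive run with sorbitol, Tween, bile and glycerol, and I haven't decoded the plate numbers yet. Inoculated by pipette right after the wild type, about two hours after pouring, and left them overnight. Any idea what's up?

My best bet is passive spreading across a wet surface, helped by Tween. Decode the plates now, because five out of twenty could well be a single treatment.

1. If the five share an additive, suspect a surface effect. Tween lowers surface tension, letting the drop and growing colony spread without working flagella. Inoculate by stabbing halfway into the agar with a toothpick, and lower the Tween concentration if it persists.
2. If they follow pouring order or stack position, they were probably wetter or softer. Two hours can leave surface moisture, and pipetting adds more. Mix the agar well, pour 25 ml per plate, keep additive volumes equal, and dry the set plates with lids off for about 15 minutes in the hood.
3. If they're scattered and the haze runs through the agar, wild-type carryover is more likely, although I'd expect a much bigger halo overnight unless the additive slowed it. Inoculate the mutant first, with a fresh tip or toothpick every time.

The quickest check is to look at the plates from the side and gently wipe a patch with a loop. Passive growth sits on top and comes away, whereas swimmers form a cloud within the agar. A film against the plastic means the tip went through and cells spread underneath.

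Before binning anything, streak from the edges of the patches and stab a few of the resulting colonies into plain soft agar, alongside wild type and your frozen mutant stock. If they stay as dots, the plates were responsible. If they swim, check for the deletion by PCR and restart from a verified colony. A true deletion won't revert, so swimmers would point to contamination.

Treatments whose controls all stayed tight are probably usable, but repeat the affected ones, since their wild-type halos may be inflated too. Reading at six to eight hours, if your strain is fast enough, leaves less time for passive spread.

Check the bile plates either way. Bile is also a surfactant and may soften the agar, widening wild-type halos even when the mutant stays put. If a small bead sinks further than in your plain plates, raise their agar concentration until the firmness matches.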